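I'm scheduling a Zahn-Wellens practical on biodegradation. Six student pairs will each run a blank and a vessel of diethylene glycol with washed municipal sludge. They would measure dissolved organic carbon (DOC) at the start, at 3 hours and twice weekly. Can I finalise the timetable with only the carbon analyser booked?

That depends on whether your signal has a second contributor, which would inflate it. Antibody blots for DNA:RNA hybrids read high because double-stranded RNA also lights up. With some polymers, DOC loss likewise exaggerates biodegradation, probably because fragments adhere to sludge after the 3-hour check.

This requires a substance or breakdown product that sorbs. Diethylene glycol is a small, very soluble, standard reference compound, and simple references like it pass whether judged by DOC or by oxygen uptake.

So book the analyser alone and keep your sampling days. Have each pair subtract its blank, plot percentage removal, and apply the usual reference criterion of at least 70% within 14 days.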